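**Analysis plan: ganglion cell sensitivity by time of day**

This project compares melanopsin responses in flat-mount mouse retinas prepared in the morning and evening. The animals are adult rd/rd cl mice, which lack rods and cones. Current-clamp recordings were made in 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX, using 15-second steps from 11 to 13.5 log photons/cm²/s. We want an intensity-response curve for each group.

Light responses recorded in these three drugs can contain an OFF component when cones signal through incompletely blocked kainate receptors, probably those containing GluK1. The resulting hyperpolarization and offset burst are largely removed by 1 μM ACET. Results are mixed across laboratories, and population spiking may conceal the effect, so anyone using intact retina should check voltage before and after ACET.

Our retinas have no rods or cones to drive that pathway. We will therefore analyze the existing recordings as melanopsin responses, with no additional antagonist.

For each step, we will subtract baseline from the lower voltage envelope averaged over the final five seconds. Recovery after offset will be measured separately. Repeated steps will be averaged to reduce spontaneous fluctuations. We expect slow depolarizations that emerge near 12 log photons/cm²/s, increase with intensity and fade over many seconds.

We will plot amplitude against intensity and compare morning with evening, treating cells as nested within animals. Calling an individual response intrinsic or relayed would need further evidence, such as melanopsin staining and tracer coupling.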